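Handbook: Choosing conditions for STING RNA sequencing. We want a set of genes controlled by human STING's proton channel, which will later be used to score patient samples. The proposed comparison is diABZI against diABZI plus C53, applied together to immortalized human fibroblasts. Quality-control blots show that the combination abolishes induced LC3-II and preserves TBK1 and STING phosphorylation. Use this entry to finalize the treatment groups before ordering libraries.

Change when C53 goes in. Applied with agonist, it can detain STING in pre-Golgi puncta that still signal through TBK1. The blots would look right while the gene set mixed channel effects with trafficking effects.

1. Map Golgi arrival, because timing depends on the cells and agonist. Fix at 0, 30, 60, 90 and 120 minutes after diABZI, and stain STING, LC3 and GM130. Avoid TGN46, which leaves the Golgi upon activation. If STING is introduced, a low-expressing clone improves synchrony.

2. Calculate Golgi-overlapping STING intensity divided by total STING intensity per cell. Select the peak that precedes LC3 puncta, when STING has arrived but lipidation remains preventable.

3. Start with agonist alone. Never pretreat, since C53 itself produces puncta. If substituting cGAMP, use digitonin buffer for 5–10 minutes, followed by C53-free medium.

4. Add C53 at the selected time and keep it on. This step matters most. Early addition risks trapping, while addition at two hours gives a false negative because lipidation has saturated.

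5. Lyse quality-control wells about two hours after stimulation. Include agonist-only, C53-only and simultaneous groups to separate the effects of the drug and its timing.

6. Establish on parallel coverslips that STING reaches and exits the Golgi with delayed C53, since phosphorylation cannot show this. Use a confocal microscope, as departing vesicles cluster beside the stacks. Examine the simultaneous group too, because trapping has been seen in few lines and other labs' results are mixed.

7. Test channel block with lyso-pHluorin, which brightens on deacidified vesicles at roughly 60–120 minutes. Proper timing should nearly eliminate those puncta and lipidation while sparing phospho-TBK1.

8. Once these checks pass, sequence agonist-only against delayed-C53 samples, with vehicle and C53-only controls. Treat the differences as candidate channel-dependent genes, because C53 may have other actions. Do not assume the protocol transfers to another species' STING.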